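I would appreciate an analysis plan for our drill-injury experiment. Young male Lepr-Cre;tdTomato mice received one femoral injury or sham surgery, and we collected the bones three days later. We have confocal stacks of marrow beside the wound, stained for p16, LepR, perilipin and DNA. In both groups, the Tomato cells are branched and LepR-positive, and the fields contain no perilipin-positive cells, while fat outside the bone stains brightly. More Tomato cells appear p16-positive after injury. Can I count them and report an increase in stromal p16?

A lineage reporter stays on in a cell's descendants, whatever they become. This matters when repeated injury fills marrow with fat, because Lepr-lineage adipocytes keep Tomato and can carry most of the p16 signal. In your fields, however, there are no perilipin-positive cells, and the fat outside the bone shows that the stain worked. Your Tomato cells also still express LepR. You can therefore count them as stroma in the usual way.

1. Define the marrow region at a fixed distance from the wound, and use the matching location in shams. Code the files so that the scorer does not know the groups.

2. Set one p16 threshold using appropriate negative controls, and apply it to images acquired with the same settings. Make sure the antibody has been validated in mouse tissue.

3. Go through each stack and confirm that every p16-positive nucleus you score belongs to a Tomato cell, since blood cells lie close against stromal processes.

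4. For each mouse, record all Tomato cells, N, the p16-positive ones among them, P, and the marrow area examined. Calculate the positive rate as P/N, and express both counts per area as well.

5. Compare the rates between injured and sham groups, treating each mouse as one replicate. Plot the individual animals and give the difference with its confidence interval.

If the rate is higher after injury, report that a greater proportion of LepR-positive stromal cells near the wound express p16 at three days. Your existing images are sufficient for that statement.

As in any tissue, p16 alone does not establish lasting arrest, so describe it as a senescence-associated marker. If you later want to say that these cells regenerate bone less well, test colony formation and osteogenesis directly.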